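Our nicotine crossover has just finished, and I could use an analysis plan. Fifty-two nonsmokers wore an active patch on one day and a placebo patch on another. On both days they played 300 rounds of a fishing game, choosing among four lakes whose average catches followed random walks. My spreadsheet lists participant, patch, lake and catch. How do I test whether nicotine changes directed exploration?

A run of lake choices comes from expected catches, curiosity about neglected lakes, and a habit of returning to places fished over the last several rounds. Habit favours exactly the lakes that curiosity passes over. The standard previous-choice bonus captures just one round of habit, leaving the rest to be scored as uncertainty avoidance. If nicotine reduces both habit and exploration, that model may show no change.

1. Run a Kalman filter through each session to obtain every lake's expected catch, μ_i.

2. Build a choice trace, which is the step that matters most. Set H to zero at the start of each session, and after every round update all four lakes by H_i ← H_i + α(1[i chosen] − H_i). Estimate α between 0 and 1. Small values mean long memory.

3. Let U_i be the number of distinct other lakes fished since lake i, from 0 to 3. Assign 3 to untried lakes.

4. Using the values held before each choice, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Here β is inverse temperature, φ is directed exploration and ρ is habit strength.

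5. Estimate hierarchical nicotine shifts on β, φ, ρ and logit α. Both habit parameters need shifts, since nicotine could change its strength or its duration. Your target is the group shift in φ.

6. Within each patch condition, cross-validate all four pairings of trace or previous-choice bonus with count or Kalman uncertainty. The count can fit as well or better, but its advantage is uncertain once the trace is included.

7. Regress choices on several lags of choices and catches. Choice effects beyond lag one support the trace. If α is near 1 under both patches, the simpler bonus suffices.

8. Check parameter recovery, including that simulated changes in only ρ or α do not come back as changes in φ.

Report the exploration shift and interval under every model, noting that φ's units depend on the bonus. Evidence that the trace improves fit is good, but evidence on how it changes drug estimates is thin, so assume no particular size or direction.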